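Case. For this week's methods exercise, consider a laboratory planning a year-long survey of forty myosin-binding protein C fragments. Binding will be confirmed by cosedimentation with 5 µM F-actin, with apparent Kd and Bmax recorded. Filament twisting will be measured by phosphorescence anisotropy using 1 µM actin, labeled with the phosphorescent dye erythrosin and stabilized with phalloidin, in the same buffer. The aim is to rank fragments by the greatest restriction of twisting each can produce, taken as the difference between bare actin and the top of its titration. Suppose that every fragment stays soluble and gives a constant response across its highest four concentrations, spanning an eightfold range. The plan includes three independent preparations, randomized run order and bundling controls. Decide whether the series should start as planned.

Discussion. Let's walk a fragment from the stock tube to the cuvette. In the centrifuge it meets 5 µM actin, and the pellet tells us that it binds. In the anisotropy sample it meets a fifth as much, so the same mixing ratio would give less free fragment and lower occupancy. A weak binder could then look like a poor restrictor simply because it covers little of the filament. But we aren't borrowing occupancy from the pellet. Each fragment gets its own titration, and its response stays constant over an eightfold range, where a partly occupied filament should still be changing.

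Could that plateau be false? If added protein precipitated, the available concentration would stop rising, but everything stays soluble. If fragments tied filaments together, rotation would slow for the wrong reason. I know that N-terminal pieces of this protein can bundle actin, so that is a reasonable suspicion, and the bundling controls already address it.

The filament also carries dye and phalloidin now, either of which might alter binding. A shift in affinity would move the curve along the concentration axis, which doesn't matter once we reach its top. Phalloidin could also affect how much motion remains to be restricted, but every fragment faces the same stabilized filament and the same baseline. That defines the system being ranked, and nothing here suggests it has erased the differences.

Then the light pulse arrives. Only actin carries erythrosin, so the growing excess of unbound fragment contributes no freely tumbling signal. Anything carried in with the stock that progressively changed viscosity or quenched the dye should tend to tilt the top of the curve, yet it is flat. Differences between preparations and drift between runs are covered by replication and randomization.

Finally, two saturating fragments might decorate actin at different densities. That would matter for restriction per bound molecule, but we want the greatest restriction each can produce, and its packing is part of that ability.

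I'm fairly confident that the measurement matches the aim. Start the series as planned.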